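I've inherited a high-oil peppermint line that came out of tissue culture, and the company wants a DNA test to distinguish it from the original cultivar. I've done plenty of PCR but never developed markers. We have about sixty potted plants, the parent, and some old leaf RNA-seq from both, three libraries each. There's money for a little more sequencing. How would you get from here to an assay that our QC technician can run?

I'd find variants by whole-genome sequencing and convert two or three into KASP assays. The RNA-seq is worth a free first look, but it misses most of the genome, and expression differences can mimic genotype differences.

Order PCR-free 150 bp paired-end Illumina libraries from two separate plants of the line (three if you can afford it) and two parent samples, at roughly 40 to 50 Gb each. Peppermint is polyploid, so a new allele may appear in only a sixth to a quarter of reads. Map to the closest mint assembly, call jointly, and keep SNPs well supported in every line sample and absent from all parental reads, including the RNA-seq.

Take 10 to 20 candidates into PCR and amplicon sequencing, as Sanger can miss weak alleles. Favour gained alleles, and place primers on differences between subgenomes so that you amplify only the relevant copies. Validate on all sixty plants and several independent sources of the cultivar. Include roots and leaves from a few, because mint can be chimeric.

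Give the technician a fixed leaf sampling protocol with line, parent and water controls, then check it on blinded samples. Without a fluorescence reader, use CAPS or dCAPS on agarose. If no SNPs hold up, search the same reads for deletion or transposon junctions. For large deletions, compare each sample separately with the parent, since plants from tissue culture can carry different ones, then check how many of the sixty have each. These markers establish identity, so keep spot-checking oil yield.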